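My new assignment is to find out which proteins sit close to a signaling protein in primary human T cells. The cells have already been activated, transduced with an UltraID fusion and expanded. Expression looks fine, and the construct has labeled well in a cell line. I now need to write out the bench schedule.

I'll begin with 500 µM biotin for 16 hours, added to the normal biotin-containing medium, because depriving T cells can stress them. The familiar cell-line recipe of 50 µM for 10 minutes may produce nothing detectable here, even with a sound construct. If I need to resolve changes over time, I'll shorten the incubation to about 2 hours. Neither setting is a proven optimum, so before scaling up I'll blot both doses at 2 and 16 hours against no-added-biotin and control-fusion samples, and keep the least exposure that gives clear, bait-specific labeling.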